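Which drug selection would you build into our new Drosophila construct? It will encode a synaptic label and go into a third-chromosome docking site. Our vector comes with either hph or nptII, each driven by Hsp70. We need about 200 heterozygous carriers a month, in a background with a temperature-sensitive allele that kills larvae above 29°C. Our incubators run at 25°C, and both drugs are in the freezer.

Both versions use a promoter whose inducing signal your animals can't tolerate, so you are limited to whatever it makes unprompted. Markers that look interchangeable when induced can behave very differently on that small allowance, probably because some need more protein to do their work.

For you, heat is the forbidden signal. If you built a line that depended on it, the drug would kill carriers in cool vials and the mutation would threaten them in warmed ones.

Choose nptII with G418. The ranking comes from experience and can't be deduced: basal Hsp70 expression can support G418, puromycin and blasticidin selection, while hph can require 30-minute shocks at 37°C on days 1, 3, 5 and 7 after setup.

Your docking site could still express too weakly, so verify the line before relying on it. Rear a heterozygote outcross and background non-carriers at 25°C on vehicle and several G418 doses, four vials each. Look for the lowest dose with no surviving non-carriers and about 50% relative survival in the cross, confirmed by PCR. If none works, compare heated and unheated carriers in a heat-tolerant background. Rescue by heat would tell you to move to a more strongly expressed site.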